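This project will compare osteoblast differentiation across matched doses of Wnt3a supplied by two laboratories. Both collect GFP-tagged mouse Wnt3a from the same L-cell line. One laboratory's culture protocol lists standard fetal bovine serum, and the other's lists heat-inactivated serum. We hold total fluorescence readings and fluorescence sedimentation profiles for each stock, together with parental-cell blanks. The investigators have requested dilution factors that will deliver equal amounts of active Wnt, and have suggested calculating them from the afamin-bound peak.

Dilutions will be based on total Wnt fluorescence and verified activity. Serum treated at 56 °C supports less Wnt3a–afamin complex, so the second laboratory's stock should have a smaller 7 S peak and mostly high-molecular-weight Wnt. Such assemblies represent roughly half the signal even in unheated serum, and they appear to be active and dissociable by binding partners. Matching 7 S peaks would therefore probably overdose cultures receiving the heated-serum stock.

1. We will confirm each serum's lot and heating history. Media conditioned with a single lot left unheated, preheated, or preheated and supplemented with purified afamin will test whether heating explains any difference in fractional peak areas.
2. For each stock, we will calculate F as its fluorescence minus that of a parental blank made with matching serum. The provisional dose volume will be V = V(reference) × F(reference)/F.
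3. We will run a Wnt reporter dilution series and adjust volumes if activity per unit F differs. This check is needed because evidence for the assemblies' activity is indirect and may not extend to osteoblasts.
4. Each dose will have a serum-matched control, and future stocks will share one serum preparation.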